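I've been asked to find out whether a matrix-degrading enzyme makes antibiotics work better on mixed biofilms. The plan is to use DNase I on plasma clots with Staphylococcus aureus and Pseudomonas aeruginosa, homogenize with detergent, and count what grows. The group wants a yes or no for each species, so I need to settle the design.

Ordinarily I'd compare antibiotic with and without enzyme and call anything but a drop a failure. Here that could mislead me, because DNase I raises S. aureus counts even under antibiotics. Cluster breakup is the likeliest explanation, as my plates can't distinguish one cell from one clump.

I'll want untreated and enzyme-only clots too, though subtracting the enzyme's shift might wipe out real growth. I'll also collect released cells, wash off the antibiotic and work in whole-clot totals. A clear fall then earns a yes, since splitting clumps can't produce one.

For level or higher counts, I need to see the suspension. I'll take washed homogenate from an enzyme-free clot and give half enzyme and half buffer, then examine and plate both before they can grow. If I find hardly any clumps and similar counts, the result is probably real and my answer is no. If clumps hold together, I'll disperse more forcefully. If they shrink and colonies increase, I'll try a quick digestion of every arm's washed samples, make sure it leaves dispersed cells alive, and answer from suspensions whose clump sizes agree.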